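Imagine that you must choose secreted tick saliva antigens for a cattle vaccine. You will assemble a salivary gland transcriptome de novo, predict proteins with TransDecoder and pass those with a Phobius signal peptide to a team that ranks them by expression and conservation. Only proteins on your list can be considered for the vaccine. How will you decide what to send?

**Question 1. Which candidates could be lost before the ranking begins?**

Those with a transmembrane helix near the N-terminus and no signal peptide are the concern. Phobius makes this call for some TransDecoder proteins in which a signal peptide is expected, as happens with ribbon worm proteins resembling toxins. A tick search that uses predicted starts and the same filter is also at risk. The warning sign is an early helix in a protein resembling a secreted family, such as the salivary lipocalins. However good the ranking is, it cannot recover an antigen that it never receives.

**Question 2. What should you do with these proteins?**

Above all, separate them out before applying the filter. For each one, find the methionine lying closest to the early helix, make it the first residue and remove everything upstream. Keep a record of every altered start. Submit the trimmed sequences to Phobius and collect those that now show a signal peptide. Describe them as putatively secreted, since some could still be membrane proteins in the tick. Those that gain no signal peptide stay off the secreted list, and the original positives need no editing.

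**Question 3. What would justify sending the additional proteins to the vaccine team?**

Whether the remedy carries over to ticks has to be judged from evidence beyond the second prediction. Take a sample of the proteins whose call changed and align them with curated homologs. You are looking for relatives that are secreted and whose sequences begin close to the methionine you chose. If you find them, adopt trimming and rerunning as a step before the signal peptide filter, and send the team both the first-pass positives and the newly positive proteins, with the edited starts marked.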